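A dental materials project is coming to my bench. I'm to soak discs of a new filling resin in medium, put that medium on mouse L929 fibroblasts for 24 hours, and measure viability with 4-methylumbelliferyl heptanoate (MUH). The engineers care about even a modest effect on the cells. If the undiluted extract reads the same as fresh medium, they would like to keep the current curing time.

Their decision would rest on a signal failing to move, so I need to know that a modest loss would show. MUH measures esterase activity, which follows cell number only in the linear range and with steady activity per cell.

I know one place where it fails. Human glioblastoma cells exposed to 4 mM dehydroascorbic acid keep nearly their full MUH signal at 24 hours, while their attached protein can be down to around half of control. I can't assume that carries over to resin extracts and mouse fibroblasts, but neither can I take a flat reading as clearance.

So I'll keep the plate. As soon as it leaves the reader, it gets washed twice with cold phosphate-buffered saline, fixed for 30 minutes at 4 °C with 10% trichloroacetic acid, and stained for protein with sulforhodamine B (SRB). I'll set fresh medium to 100% for each assay and compare the undiluted wells first.

The engineers will get both numbers. If both hold, I'll report no detectable effect. If SRB slips beyond replicate scatter under a steady MUH signal, I'll flag the resin.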